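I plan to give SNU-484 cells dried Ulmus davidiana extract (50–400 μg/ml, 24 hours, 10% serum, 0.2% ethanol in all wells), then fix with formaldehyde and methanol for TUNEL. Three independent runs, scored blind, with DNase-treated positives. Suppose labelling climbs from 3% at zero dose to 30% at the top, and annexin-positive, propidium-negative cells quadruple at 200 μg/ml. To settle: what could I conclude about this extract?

Ethanol can trigger apoptosis, but 0.2% is only about 34 mM, which most cancer lines tolerate for a day. It is also in every well, so its own effect is contained in the 3% baseline and cannot explain a climb to 30%. The same holds for any DNA breaks introduced by formaldehyde and methanol.

The extract could add fluorescence or cause necrosis, which also labels with TUNEL. To explain your result, though, residue would have to survive the washes, mimic nuclear labelling and separately mimic annexin staining. Primary necrosis would mainly give propidium-positive cells. Neither is a likely explanation for both readouts.

Elm extracts also contain catechins, which can oxidise in medium and generate peroxide. That could contribute at these doses, but it would be a route to apoptosis, and the deaths would still be real. Adding catalase would test it if you later pursue the mechanism.

You could conclude that the extract induces dose-dependent apoptosis in SNU-484 cells under these culture conditions, with a fourfold rise in early apoptotic cells at 200 μg/ml and a tenfold rise in TUNEL-positive cells at 400 μg/ml after 24 hours. The active constituent, pathway, selectivity for cancer cells and activity in vivo would remain open.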